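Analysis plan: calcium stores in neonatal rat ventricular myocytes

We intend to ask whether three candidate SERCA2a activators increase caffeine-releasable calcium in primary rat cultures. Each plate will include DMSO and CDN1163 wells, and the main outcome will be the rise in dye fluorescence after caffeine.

Express each baseline-subtracted peak relative to DMSO, and report beside it the time taken to fall halfway back. CDN1163 should not automatically define 100%, because in HL-1 cells a 2 h exposure both raises the peak and extends half-decay, dose by dose, from seconds to almost a minute. The effect is unproven in primary myocytes, so our first plate will compare vehicle with 1, 10 and 50 µM for 3 min after caffeine. Unless our chosen dose decays much like vehicle, CDN1163 will serve only to confirm that cultures respond.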